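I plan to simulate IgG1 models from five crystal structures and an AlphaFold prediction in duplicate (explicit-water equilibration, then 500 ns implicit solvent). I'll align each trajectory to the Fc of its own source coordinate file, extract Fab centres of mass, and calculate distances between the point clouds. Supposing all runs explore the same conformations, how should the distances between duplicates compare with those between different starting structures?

Alignment rotates and translates each frame onto a reference, so the Fab centres of mass end up in that reference's coordinate system. Could an arbitrary reference create false separation? With one shared reference, hardly, because the Fc core is similar across IgG1 structures and identical conformations would land in the same place.

But you have six references. Each crystal file has its own origin and orientation, and the AlphaFold model has another. Duplicates share a coordinate system, while runs from different sources don't. With Fabs several nanometres from the Fc, rotation alone could shift a cloud by nanometres, before adding any offset between origins.

So even with identical sampling, duplicates should be close together and different starting structures much farther apart. It would look like memory of the starting conformation, though the alignment produced it.

I'd realign all twelve trajectories to one Fc reference, using equivalent core Cα atoms and handling the two heavy chains consistently. No new simulations are needed. If sampling really is the same, the two sets of distances should then be similar.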